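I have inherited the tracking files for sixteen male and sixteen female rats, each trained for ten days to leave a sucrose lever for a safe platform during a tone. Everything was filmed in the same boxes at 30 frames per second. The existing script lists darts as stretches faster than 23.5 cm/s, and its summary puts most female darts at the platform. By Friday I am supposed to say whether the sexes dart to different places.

What does one of these darts actually contain? At threshold speed, 300 ms covers about 7 cm. A rat could ease away from the lever, accelerate across the floor and cross the threshold only at the platform's edge. The script would call that whole journey platform-only. If females simply reach top speed later along the route, I could report different destinations for identical trips. I need the track around each dart before I believe that summary.

First I will merge fragments under 0.8 s apart and take counts, speeds and durations from those unextended bouts.

Then comes the essential change. I will extract positions from 30 frames before onset to 30 frames after offset, which adds one second at each end, and plot the lead-in, dart and follow-through in three colors. Every event gets two labels, one for the bout and one for the longer path, each being platform, lever, both or neither. Platform-only may include open floor. I will also save the order of visits, since "both" cannot tell me whether the rat ran toward safety.

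For each set of labels I will fit log[P(category)/P(neither)] = sex × day + a rat-specific intercept and day slope. I will compare predicted probabilities, because coefficients can mislead if "neither" is rare in one sex.

One second is only a starting value, and I have no dependable figure for how many trips get missed. I will see when dart-aligned speed returns to baseline, watch some clips, and rerun with 0.5 s and 2 s. Any longer path touches more zones, so I also need equally long non-dart windows matched for rat, cue period and starting zone. Windows overlapping shocks or other darts get flagged.

Friday's report will show both analyses. If the sex difference fades on the longer paths, it may reflect where the rats move fastest, and I will not claim different destinations.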